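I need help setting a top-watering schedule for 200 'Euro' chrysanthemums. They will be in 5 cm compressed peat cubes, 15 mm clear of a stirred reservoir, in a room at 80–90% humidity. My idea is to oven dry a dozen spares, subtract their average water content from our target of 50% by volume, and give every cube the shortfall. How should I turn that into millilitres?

Work out the shortfall by group, because a common dose could water soaked cubes while leaving dry ones short. Roughly one cube in five will be below 30% just after transplanting. Expect a similar share to exceed 70%, with three or more roots clinging together down to the reservoir.

Note the gap and cube height, then look under the lid without raising it, since withdrawing roots can bunch them. Count the cubes whose roots haven't reached the liquid, those whose roots enter separately, and those with a continuous wet bundle. Dry spares from each group, including the separate-root group, which may also be wet.

Percent water is 100 × grams lost / 125 for your cubes. Each percentage point below target therefore needs 1.25 mL of retained water, so a cube at 28% would need about 28 mL.

Sample soon after transplanting and again after establishment, as roots take several days to cross, and log each group's count and moisture by date. Treat bundled cubes as wet, and top up only the groups that measure below target.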